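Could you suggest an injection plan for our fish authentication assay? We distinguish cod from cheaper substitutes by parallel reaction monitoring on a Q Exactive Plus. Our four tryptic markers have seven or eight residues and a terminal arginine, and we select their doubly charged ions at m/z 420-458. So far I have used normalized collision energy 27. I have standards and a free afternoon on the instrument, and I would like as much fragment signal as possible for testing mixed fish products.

Select direct collision energy and start at 10, your instrument's lowest value. Markers like yours usually perform best at 10-12. Your present setting converts to about 21, so small adjustments around it would probably keep destroying useful fragments.

Move up by 2 per injection until signal clearly drops, and plot the strongest fragments singly and summed. You may see only a downward slope. In that case, use 10 and report it as the instrument limit, since the optimum could be lower. This advice draws on limited data, so confirm your choices against normalized 27 in triplicate.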